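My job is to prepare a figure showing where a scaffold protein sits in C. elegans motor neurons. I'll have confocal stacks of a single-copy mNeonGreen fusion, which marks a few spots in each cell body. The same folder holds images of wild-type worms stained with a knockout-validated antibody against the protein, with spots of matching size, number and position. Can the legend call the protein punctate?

Ordinarily I'd read localisation straight off the fusion, which can mislead because mNeonGreen alone forms foci in some worm neuronal cell bodies. They are strongest when it is overexpressed but persist at single copy, whereas monomeric EYFP stays diffuse. With only the fusion, I'd image the free tag and hold the claim until mEYFP or staining supported it. But the stained wild-type worms contain no fluorescent tag, and they have the same spots. That is the confirmation I need. I'll call the protein punctate and show both images.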